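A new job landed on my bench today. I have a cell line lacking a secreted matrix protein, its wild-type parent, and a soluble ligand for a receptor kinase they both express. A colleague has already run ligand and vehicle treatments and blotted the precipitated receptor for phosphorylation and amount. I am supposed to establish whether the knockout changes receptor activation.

I should measure surface receptor in unstimulated dishes alongside fresh stimulations, and report phosphorylation both overall and per surface receptor. The knockout might hold a different share of its receptor inside, away from ligand, despite an identical total. Phospho/total alone could then look normal when activation has changed.

Impermeant biotin labeling and streptavidin capture will give me the surface amount against a stable loading control. For each replicate, using values relative to wild type, I'll divide ligand-induced phospho/total by that amount. If total receptor differs, I'll also multiply by its relative level.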